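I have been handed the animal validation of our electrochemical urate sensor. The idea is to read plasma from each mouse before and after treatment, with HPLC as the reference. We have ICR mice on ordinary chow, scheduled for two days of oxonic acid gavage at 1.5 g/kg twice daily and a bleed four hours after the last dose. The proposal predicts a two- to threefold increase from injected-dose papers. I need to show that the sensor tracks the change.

First I need to know there will be a change to track. This gavage schedule seems to leave some uricase working, and four-hour urate can be indistinguishable from saline. Paired sampling and a new instrument won't alter that. I could end up blaming a good electrode for a flat reading.

I could add 1.5 g/kg inosine to each gavage, though I should expect only around 120 µM, barely the bottom of the human normal range. That wouldn't validate high clinical readings. Inosine isn't always required, either. Kunming mice can respond to seven days of oral potassium oxonate at 250 mg/kg daily, but I'd have to check for kidney injury and establish the size and timing of the rise.

These expectations have little evidence behind them and labs disagree, so I'll check by HPLC first. I'll pilot saline, inhibitor, inosine and both together at roughly one, two, four and eight hours. My standards must cover baseline and initially extend to about 300 µM. Then I'll replace the injection-based prediction with what we measure and choose the validation regimen and bleed time accordingly.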